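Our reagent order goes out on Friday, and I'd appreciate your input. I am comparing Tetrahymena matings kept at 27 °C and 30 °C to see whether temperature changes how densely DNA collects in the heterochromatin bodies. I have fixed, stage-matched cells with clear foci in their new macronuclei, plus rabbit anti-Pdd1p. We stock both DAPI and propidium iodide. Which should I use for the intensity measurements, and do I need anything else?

Order a mouse antibody recognizing double-stranded DNA irrespective of sequence. Anti-DNA staining lights up these bodies, suggesting concentrated DNA, whereas DAPI makes them appear depleted. With the mechanism unresolved, propidium iodide could mislead equally unless checked against the antibody. At each temperature, outline Pdd1p foci and divide their background-corrected antibody intensity by the nucleoplasm's, reporting DAPI alongside. Also order an in situ hybridization probe for a repeated germline-limited element to confirm its presence there. Only qualitative imaging supports this approach, so verify that DNase removes the signal and avoid claiming absolute concentrations.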